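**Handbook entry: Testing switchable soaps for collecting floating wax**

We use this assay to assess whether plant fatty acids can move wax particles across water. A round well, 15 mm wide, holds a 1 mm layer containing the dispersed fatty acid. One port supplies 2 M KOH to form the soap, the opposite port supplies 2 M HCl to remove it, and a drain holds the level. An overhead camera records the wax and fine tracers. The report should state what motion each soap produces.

Most people first measure the surface speed away from the KOH port and credit it to the soap. However, molar feeds can set up a vortex pair by themselves, so even a useless soap could score well.

1. **Estimate the competing speeds.** In SI units, pumping gives Q/(hL), buoyancy gives Δρgh³/(48μL), and surface tension gives Δγh/(4μL). Here Q is feed rate, h depth, L width, μ viscosity and g gravitational acceleration, while Δρ and Δγ are the density and tension differences. Buoyancy could approach a millimetre per second before dilution. Tensiometry on separate solutions gives only an upper bound on Δγ.

2. **Omit the fatty acid while keeping both feeds.** Hold depth and rates fixed. This is the most important run, because whatever persists does not need the soap. If a soap is assembled from two precursors, leave out each in turn.

3. **Exchange the ports.** The pattern should follow the solutions if they, rather than the well's shape, determine it.

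4. **Substitute water for each feed, then for both.** This shows what pumping does, which can include a lobed pattern. It removes chemistry and density contrast together, so it cannot separate them.

5. **Give every run two scores.** Map circulation by particle image velocimetry, averaged over about two minutes. Separately, record where wax gathers and disperses. The feeds may explain the first and the soap the second. Compare speeds as well, since soap may strengthen an existing flow.

6. **Test buoyancy before naming it.** Step 2 leaves neutralisation heat, salt gradients and any dispersant in place. Match the densities of both feeds and the bath, or reverse the contrast, with an additive of little surface activity. Buoyant flow should weaken or reverse. Direction alone cannot exclude it in a round, drained well with two dense feeds.

Credit each soap only with what changes when it is present.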